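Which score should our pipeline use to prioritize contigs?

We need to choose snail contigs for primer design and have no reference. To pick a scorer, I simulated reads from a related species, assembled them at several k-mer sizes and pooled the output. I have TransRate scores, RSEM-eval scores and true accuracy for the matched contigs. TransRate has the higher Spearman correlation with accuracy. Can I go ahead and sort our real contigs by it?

Check that its lead holds first. Pooled assemblies often contain accurate contigs nested inside longer ones. These can lose their reads and receive bottom scores, which may determine your winner.

Flag contigs at TransRate's minimum or with RSEM-eval scores at or below zero, and verify that the accurate ones are nested and almost readless. Recalculate both correlations after dropping everything either tool flagged, and present this beside your original result. If both favor TransRate, proceed. Otherwise, neither wins overall: the original describes sorting everything, while the second describes sorting read-supported contigs.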